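# When line broadening hides part of an STD epitope

## A residue can lose its signal when protein is added

Saturation-transfer difference (STD) NMR maps which ligand protons contact a protein. But a protein can broaden one part of a ligand so severely that it gives no STD, even at 50-fold ligand excess. This happens when human galectin-4 binds a linker-bearing form of the milk tetrasaccharide lacto-N-neotetraose. The internal galactose broadens and gives no STD, while the terminal galactose gives very strong STD.

The usual analysis sets the strongest STD to 100% and reads weak STD as little contact. But STD is a difference between two spectra, so for a signal lost in noise it is unmeasurable rather than zero. Normalization still awards 100% to a surviving proton, producing a convincing map that omits the broadened residue.

This is especially misleading when comparing related proteins. With galectin-8 and galectin-9, the same internal galactose gives some of the strongest STD. Percentages alone would suggest that galectin-4 ignores this residue, which a missing signal cannot show.

The likely cause is exchange between free and bound ligand, which broadens protons in the binding site. The broadening could, however, come from only a minor complex, with galectin-4 mainly binding the terminal galactose. Either way, percentages cannot rank the two residues.

## Compare line shapes before mapping

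For each protein, overlay 1D proton spectra of the ligand alone and at your STD ratio, in the same buffer, temperature and field. Omit the relaxation filter, which suppresses broad signals. If particular signals broaden markedly or vanish only with protein, distrust that protein's whole percentage map.

## Read broadening and STD together

A workable approach is to replace the affected protein's percentage map with a qualitative one. Mark the selectively broadened protons as probably involved in binding, and separately mark those with clear STD. For galectin-4, this reading suggests that both galactoses participate. Leave signals that are already broad in the free ligand as undetermined, since their width is not evidence of binding.

## When percentage maps still apply

The effect occurs at 800 MHz and 308 K, with a 100 ms T1ρ relaxation filter in the STD experiment. With the same ligand, ratio and settings, galectin-8 and galectin-9 give usable percentage maps, so a well-behaved relative is no guarantee. How often it arises with other ligands, proteins or settings isn't established.

Use and compare percentage maps wherever there is no marked selective broadening. By default, treat a missing STD as unresolved until you have seen that the proton's signal stays sharp with that protein.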